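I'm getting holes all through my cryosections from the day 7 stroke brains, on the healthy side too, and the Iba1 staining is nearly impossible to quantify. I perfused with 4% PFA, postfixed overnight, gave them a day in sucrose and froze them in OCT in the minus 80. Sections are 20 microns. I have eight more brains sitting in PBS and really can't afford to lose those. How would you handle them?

This sounds like ice crystal damage from too little sucrose and slow freezing, especially as the healthy side is affected. Your eight unfrozen brains should be fine.

1. Keep them at 4°C in PBS with 0.02% sodium azide, and take one, ideally a spare, through the whole process first.
2. Move it into 15% sucrose in PBS at 4°C until it sinks, then 30% until it sinks again, usually two to three days. Go by sinking rather than time.
3. Blot it and leave it in OCT for 20–30 minutes.
4. Freeze the mold in isopentane chilled to about minus 40 to minus 50°C with dry ice, removing it once solid. Powdered dry ice also works, but direct liquid nitrogen can crack it.
5. Store it sealed at minus 80, then equilibrate for 30 minutes in the cryostat and cut at about minus 20°C.
6. Check a few sections with cresyl violet before processing the rest.

If holes persist, cut the next brain on a vibratome at 40–50 microns, which avoids freezing. Embed it in agarose to support the fragile infarct. Tearing confined to the core is common at day 7.

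The existing holes can't be repaired, so avoid using those sections for Iba1 morphology or area fraction, or pooling them with the new batch.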